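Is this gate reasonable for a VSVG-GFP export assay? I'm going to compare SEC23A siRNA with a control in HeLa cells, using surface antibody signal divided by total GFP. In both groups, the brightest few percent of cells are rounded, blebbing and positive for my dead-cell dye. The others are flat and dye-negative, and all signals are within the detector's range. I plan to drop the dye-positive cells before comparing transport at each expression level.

Yes. Discarding bright cells is a mistake when they are healthy, because high expressers show the clearest transport defect after SEC23A knockdown. Yours, though, take up a dead-cell dye. Their membranes are leaky, so antibody can reach internal VSVG, and their ratios don't measure surface delivery, whatever is killing them.

Apply the same viability rule to both groups, keep the brightest healthy cells, and restrict your claims to the expression range that remains. Drop the dye-positive cells and run your comparison as planned.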